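A veterinary immunologist might reasonably assume that refrigerated cattle blood will keep until evening. Yet its neutrophils, short-lived white cells, begin programmed death within hours despite the cold. A late assay finds fewer healthy cells and more dying ones than the animal supplied. Chilling need not halt a change that a sample is already poised to undergo.

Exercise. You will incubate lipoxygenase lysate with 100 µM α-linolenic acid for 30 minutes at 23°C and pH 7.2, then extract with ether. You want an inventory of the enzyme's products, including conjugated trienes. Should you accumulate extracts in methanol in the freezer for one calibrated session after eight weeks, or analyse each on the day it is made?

Solution. The first option trusts cold to preserve a reactive mixture. Leftover epoxide corresponds to the living cells, and its solvent adducts to the dying ones. With delay, the inventory risks losing a real product and gaining two false ones, although the rate in a freezer is unknown. Unlike cell death, this change needs an outside reactant that you can omit.

Leukotriene A4 lasts seconds in buffer, but some of the analogous 15,16-epoxytriene apparently survives this whole incubation and extraction. Methanol slowly converts it into a 1:1 pair of 9-methoxy-16-hydroxy acids.

Choose same-day analysis. Minimise acid, remove water, evaporate without heat and keep methanol steps short. Put any reserve in dry acetonitrile at −80°C under argon, and compare it with the fresh profile before trusting that unproven storage method.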